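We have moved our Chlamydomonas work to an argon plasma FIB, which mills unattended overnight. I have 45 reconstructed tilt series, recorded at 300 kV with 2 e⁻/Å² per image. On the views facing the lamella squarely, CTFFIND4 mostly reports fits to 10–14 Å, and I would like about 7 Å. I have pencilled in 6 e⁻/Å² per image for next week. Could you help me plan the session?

Thon rings arise from scattering throughout the lamella, with each depth imaged at a slightly different defocus. In a thick slab, the outer rings probably cancel one another however long you expose. Expect tripling the dose to raise the confidence score while the fit ends in about the same place. The change to try is in your milling recipe.

1. From those face-on views, list score and fitted resolution in separate columns.
2. Measure the local thickness in all 45 tomograms, and plot fitted resolution against it.
3. Find where the trend reaches 7 Å and set the final polish to deliver that thickness. If it never gets there, start below about 180 nm, which is a working ceiling for averaging and no proven CTF threshold.
4. Image the new batch at your present dose, confirming that it is thinner and that its fits extend further.

The link with thickness is correlational and rests on limited evidence, so let your own plot tell you what plasma-milled algae stand to gain.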